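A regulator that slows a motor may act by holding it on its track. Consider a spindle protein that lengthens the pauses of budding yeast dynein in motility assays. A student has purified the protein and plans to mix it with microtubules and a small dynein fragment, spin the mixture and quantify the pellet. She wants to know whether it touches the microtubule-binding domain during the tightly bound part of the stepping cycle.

The fragment's ends determine which state she tests. Simply fusing a convenient length of stalk to seryl-tRNA synthetase (SRS) is unreliable, because four residues can change how the stalk helices align. Dyn1 3019–3309 adopts the 85:82 register, whereas 3015–3309 behaves as the weak 89:82 register and can make a real partner look marginal.

Two designs provide strong binding. One joins residues 3097–3220 directly to SRS's coiled coil, with 23 outgoing helix residues before the domain and 29 return residues after it. The other, necessary for stalk contacts, secures 3019–3309 with a K3077C/A3250C disulfide under non-reducing conditions. Ranking these two requires a shared assay.

She should first titrate excess polymerized tubulin, T, and fit fraction bound = Bmax × T/(Kd + T). The graft's Kd should approach 1 µM, about ninefold below that of 3015–3309, although evidence for this ratio is limited.

She can then plot pelleted regulator against pelleted fusion. To validate this readout, she must show that neither microtubules alone nor a kinesin–SRS control brings the regulator down.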